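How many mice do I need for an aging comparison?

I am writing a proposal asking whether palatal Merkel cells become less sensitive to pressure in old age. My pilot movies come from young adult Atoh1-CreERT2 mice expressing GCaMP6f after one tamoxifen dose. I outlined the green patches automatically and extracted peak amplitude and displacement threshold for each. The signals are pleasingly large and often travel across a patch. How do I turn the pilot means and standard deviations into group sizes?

Signals traveling across patches in an Atoh1-CreERT2 palate suggest that your pilot includes non-Merkel cells. This driver can label mostly other oral epithelial cells, whose compression responses can be larger and spread as waves. Your power calculation could therefore use the wrong population's mean and variance. Rebuild the pilot first.

1. Measure specificity by staining palate whole mounts for GFP and keratin 8 (K8). Divide double-positive cells by GFP-positive cells, substituting areas where borders blur. Dividing by K8-positive cells instead gives coverage, which cannot establish who responded. The mislabeling is not widely characterized, so keep your line if it proves specific.

2. Otherwise, breed VGLUT3-Cre with GCaMP6f and validate it likewise. Raising tamoxifen is unlikely to rescue specificity. Avoid labeled nerve fibers, and if you add gingiva, use clustered cells only.

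3. Digest the palate in dispase for 1–1.5 hours at room temperature. Peel the flat epithelium behind the rugae, lay it basal side down on a coverslip, and cover it with about a millimeter of 1.5–2% low-melting agarose.

4. On an inverted microscope, press with a flat probe for about one second every 45–90 seconds, going progressively deeper. Expect thresholds of a few hundred micrometers.

5. Register the frames, drop defocused ones, and subtract background. Compute (F − F0)/F0, with F0 as baseline, for single cell bodies about 9–12 µm wide. Reject irregular patches and cells that never recover.

6. Confirm viability with 75 mM KCl. Almost every Merkel cell should respond, though perhaps only a fifth will respond to pressure.

7. Average within each mouse. For 80% power at a two-sided 5% significance level, you need roughly 16 × (SD/difference)² mice per group, using the between-mouse SD and the smallest difference you care about.

In the proposal, describe your current traces as coming from labeled epithelial cells unless you can match individual responders to K8 staining.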